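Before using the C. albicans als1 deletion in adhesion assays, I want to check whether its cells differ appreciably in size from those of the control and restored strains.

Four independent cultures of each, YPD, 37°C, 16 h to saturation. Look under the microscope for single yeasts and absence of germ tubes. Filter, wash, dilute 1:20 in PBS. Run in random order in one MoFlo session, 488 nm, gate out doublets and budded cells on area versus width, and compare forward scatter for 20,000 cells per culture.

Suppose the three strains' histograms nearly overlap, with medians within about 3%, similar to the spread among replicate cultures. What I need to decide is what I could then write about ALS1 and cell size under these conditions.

Your cells reach the sorter as saturated, largely non-dividing yeasts. Washing into PBS gives them no nutrients to restart growth or make germ tubes, and any small osmotic adjustment should be shared by all three strains, with random order covering the wait. They should still represent the culture you harvested.

Forward scatter does respond to refractive index and wall structure as well as size, and Als1 is a wall protein. But to mislead you here, an optical change would have to almost exactly cancel a real size change across the whole distribution. That is unlikely for the loss of one adhesin. Filtering and gating could also hide a difference if one strain lost many more clumped or budded cells, but your microscopy and similar gated fractions would make that negligible.

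You could write: “After 16 h in YPD at 37°C, single unbudded yeast cells of the als1 deletion, control and restored strains showed no appreciable size difference as assessed by forward scatter, with medians within about 3%, comparable to variation among replicate cultures.” Keep the 3% as a scatter figure, since it isn't a calibrated diameter, and limit the claim to these conditions. For cells prepared this way, size is an unlikely explanation for any adhesion difference.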